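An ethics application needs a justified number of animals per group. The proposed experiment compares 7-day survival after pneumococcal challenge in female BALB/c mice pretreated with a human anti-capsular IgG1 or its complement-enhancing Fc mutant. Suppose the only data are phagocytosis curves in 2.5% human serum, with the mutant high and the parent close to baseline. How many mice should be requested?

For survival fractions m with mutant and p with parent, 80% power at two-sided 5% significance requires approximately

n = 7.84 × [m(1 − m) + p(1 − p)] / (m − p)² per group.

The squared gap dominates. Assuming m = 0.8 and p = 0.1 gives about 4, whereas assuming p = 0.5 gives about 36. Use an exact calculation for final numbers.

Everything therefore rests on p, which uptake in dilute human serum does not measure. For one pneumococcal antibody, a nearly silent parent works in mouse serum and protects mice, roughly matching its mutant at threefold the dose. Yours might too, so p cannot simply be set to the untreated value.

First titrate both antibodies on the challenge strain with human neutrophils in human and BALB/c serum, at 2.5% and a higher level. A narrowed gap calls for a smaller assumed m − p, although the plate cannot supply survival fractions.

Calculate n allowing for a protective parent, and request 4n mice to cover buffer, mutant, equal-dose parent and threefold parent.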